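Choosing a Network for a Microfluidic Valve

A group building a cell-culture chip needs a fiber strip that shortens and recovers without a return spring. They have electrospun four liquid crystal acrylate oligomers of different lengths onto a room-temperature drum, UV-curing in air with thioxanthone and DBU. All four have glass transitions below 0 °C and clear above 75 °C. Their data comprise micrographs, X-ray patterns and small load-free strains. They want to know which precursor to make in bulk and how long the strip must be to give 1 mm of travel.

The alignment and strain of such a mat reflect only the order that remained when its fibers gelled. Ranking slowly cured samples may therefore reject a good precursor and oversize the valve. Establish rapid curing before choosing either.

1. Respin with the drum surface warmed to about 50 °C by an infrared lamp, below each uncured clearing point. This is the key change. Although cooling would slow relaxation, warming apparently accelerates crosslinking enough to preserve more order and cleaner fibers. Keep the chamber near 26 °C, the surface speed near 8 m/s and the 365 nm light at 0.4 W/cm².

2. Support the cure with 8–16% thioxanthone and 12–20% DBU relative to oligomer mass.

3. Keep reactive ends plentiful by branching short diacrylates with a tetrathiol. Hold R, twice the moles of tetrathiol divided by the moles of diacrylate oligomer, under 0.5. Begin at 0.3 g/mL in chloroform. The shortest precursors will need more branching and stronger solutions.

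4. Calculate each theoretical crosslink density as (4 − 3R)/(2Mn + RM). A precursor mass Mn of 1,200 g/mol, a tetrathiol mass M of 489 g/mol and R = 0.4 give about 1.1 mmol/g. Vary precursor length around that level, expecting much looser networks to lose orientation and much tighter ones to barely actuate.

5. Make an unheated partner for each mat, because the evidence for warming is slight and neither its size nor the best temperature is established. After a dichloromethane wash, judge shape by electron microscopy and alignment separately by polarized microscopy. Treat fusion or weak birefringence first as a curing problem.

6. Confirm orientation by X-ray scattering, where a Hermans factor above roughly 0.5 is good, and measure reversible strain by load-free thermal cycling.

Now select the precursor with the largest repeatable strain and divide the required travel by that strain. A contraction of 20%, for example, would require at least 5 mm of strip, to be verified under the valve's actual load.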